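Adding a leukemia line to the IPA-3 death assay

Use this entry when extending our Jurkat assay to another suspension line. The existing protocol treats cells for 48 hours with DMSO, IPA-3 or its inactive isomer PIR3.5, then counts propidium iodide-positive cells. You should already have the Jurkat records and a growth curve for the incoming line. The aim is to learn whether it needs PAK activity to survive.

1. Test vehicle against both compounds at 5, 10 and 20 μM under your assay conditions, because PIR3.5 toxicity varies between lines. Limited evidence suggests it kills far more HL-60 cells than IPA-3 does.
2. If PIR3.5 kills substantially, never subtract it. It reveals nothing about IPA-3's mechanism, so use an unrelated PAK inhibitor and genetic depletion.
3. Fix density and measure unstained cells after one hour (405 nm excitation, 450 nm emission), because accumulation varies. Compare exposures as (treated − untreated mean fluorescence) / diameter³.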